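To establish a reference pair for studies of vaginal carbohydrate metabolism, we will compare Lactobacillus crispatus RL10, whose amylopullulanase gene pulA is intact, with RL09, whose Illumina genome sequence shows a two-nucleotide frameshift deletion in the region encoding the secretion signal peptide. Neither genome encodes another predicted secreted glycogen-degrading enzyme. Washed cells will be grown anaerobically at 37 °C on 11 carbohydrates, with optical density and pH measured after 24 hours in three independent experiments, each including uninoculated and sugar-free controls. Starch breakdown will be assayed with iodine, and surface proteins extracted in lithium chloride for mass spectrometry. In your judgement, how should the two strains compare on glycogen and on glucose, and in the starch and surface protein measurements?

The comparison rests on the RL09 deletion, so it is fair to ask whether it could be a sequencing error. Illumina errors are mainly substitutions, and a false two-base deletion would have to recur across most reads covering the site to enter the consensus. At ordinary genome coverage that is very unlikely, and nothing here suggests a problem with the assembly.

A frameshift within the signal peptide sequence scrambles essentially the whole protein. Even if translation restarted downstream, the product would lack its export signal. Glycogen and starch must be cut outside the cell, and no backup enzyme is predicted, whereas glucose uptake does not require PulA.

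Both strains should therefore grow well on glucose and acidify it to roughly pH 4. On glycogen, RL10 should grow and acidify, while RL09 stays near the sugar-free control in density and pH. RL10 should degrade starch and lose the iodine colour, while RL09 leaves it dark. PulA peptides should appear in the RL10 surface extract and be absent, or at background, in RL09.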